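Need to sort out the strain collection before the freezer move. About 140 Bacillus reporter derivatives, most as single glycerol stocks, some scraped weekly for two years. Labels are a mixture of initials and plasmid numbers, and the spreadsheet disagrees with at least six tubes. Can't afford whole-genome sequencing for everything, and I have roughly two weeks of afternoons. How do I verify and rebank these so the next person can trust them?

I'll rebank everything from single colonies, check each strain by markers and PCR, and sequence only where doubt remains. The originals stay until their replacements pass.

- Days 1 and 2: I'll photograph the tubes, assign permanent numbers and record label and spreadsheet claims separately. Primers and plates come first, and the six conflicts, heavily scraped stocks and irreplaceable strains get priority.
- Days 3 to 5: I'll streak batches of about 45 on LB, keeping tubes on dry ice. Patching three colonies each onto the collection's antibiotics, with the parent as a control, should expose mixtures and many swaps. Starch plates and iodine will check any amyE insertions.
- Days 5 to 8: One colony per strain gets PCR across the promoter and reporter junction, plus any deletion. Constructs with the same marker and band size need Sanger sequencing. I'll also test reporters with and without inducer in 96-well plates.
- Days 6 to 9: I'll grow that same clone to late exponential phase, selecting for any replicating plasmid, and freeze two vials in 15 to 20% glycerol at minus 80. One is the working stock, and the other is a master for a different freezer.
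- Day 10: I'll check recovery from a sample of the new stocks and finish the records.

If a scraped stock won't grow, I'll try a larger scraping in broth without antibiotic, then streak it. If colonies differ, I'll bank each type until resolved. For important strains that stay ambiguous, I can pay for a few genomes or rebuild from verified plasmid. If time runs short, the low priority strains move as they are, marked unverified.

Each vial gets a printed cryolabel, and each record gets the genotype, parent, old label, position, test results and a status of verified, provisional or failed. From now on, worn working stocks get replaced from the master.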